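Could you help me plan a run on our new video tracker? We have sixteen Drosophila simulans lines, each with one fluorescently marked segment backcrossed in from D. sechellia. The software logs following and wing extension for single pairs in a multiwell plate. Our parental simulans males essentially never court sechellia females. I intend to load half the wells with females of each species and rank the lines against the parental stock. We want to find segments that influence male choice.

Change the females before filling those plates. A segment may alter the response to one cue while the remaining cues still prevent courtship of sechellia, and no camera can record courtship that never starts. You need a female that males only partly reject.

1. Breed F1 females by crossing simulans virgins to sechellia males. Check that they carry the sechellia pheromone, 7,11-heptacosadiene, because a substitute lacking the donor cue is unsuitable.

2. Pilot simulans, F1 and sechellia females with parental males and a few lines. You want F1 females to be courted sometimes but clearly disfavored. If sechellia females draw appreciable courtship after all, keep them as your target.

3. Confirm that males carrying the whole relevant donor chromosome favor F1 over simulans females. This ties the assay to the species difference.

4. Give half of each line F1 females and half simulans females, mixing both on every plate. Budget about 80 males per target per line to detect a large reversal. Spare only a few wells for sechellia.

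5. Record for 30 minutes and count males that court in at least three separate minutes. Check some software calls by eye.

6. For each line, compute the fraction courting F1 females minus the fraction courting simulans females. Apply Fisher's exact test to the counts, use Holm correction across the sixteen lines, and seek positive differences.

7. Judge those differences against the other marked lines. A segment or marker can depress all courtship, shrinking the gap between targets, so ranking against the parental stock could reward mere inactivity.

8. Retest candidates with simulans females perfumed with pheromone or solvent alone. More courtship of the pheromone group supports a changed response to that cue.

The approach has little validation, so let your pilot decide whether it transfers to these flies. Treat hits as provisional, and don't rule out regions that show nothing.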